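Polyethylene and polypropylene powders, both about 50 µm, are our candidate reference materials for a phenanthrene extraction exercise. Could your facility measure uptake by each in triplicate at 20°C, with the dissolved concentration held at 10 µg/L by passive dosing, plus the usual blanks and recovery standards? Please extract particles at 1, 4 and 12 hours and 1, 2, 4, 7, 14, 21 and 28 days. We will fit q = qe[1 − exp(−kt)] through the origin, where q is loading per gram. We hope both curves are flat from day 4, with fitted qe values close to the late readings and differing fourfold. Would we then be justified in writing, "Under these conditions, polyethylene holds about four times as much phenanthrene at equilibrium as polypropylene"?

The sentence requires each plateau to represent equilibrium with the same dissolved concentration, and the extracts to reflect what the particles hold.

Phenanthrene starts in the water, where it can be lost to glass, headspace or degradation. Passive dosing replaces those losses, so at a maintained 10 µg/L neither plateau can result from an exhausted supply.

It must then diffuse into the particles. Polypropylene is expected to be slower, and an exponential fitted to an unfinished curve can give a falsely low qe. However, uptake far from completion grows roughly as the square root of time, which would raise the loading about 2.6-fold between days 4 and 28. Even near completion, a remaining deficit would appear as upward drift. Five level readings across that interval, agreeing with the fitted qe, would exclude a shortfall capable of explaining a fourfold difference. They would also make the exact form of the fitted curve unimportant.

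A plateau could conceivably reflect surface adsorption on an inaccessible interior. Yet the amorphous regions of both polymers are above their glass transitions at 20°C and can absorb phenanthrene. Smooth 50 µm particles also offer only about 0.1 m²/g, and the solution is at roughly 1% of saturation, so surface coverage should contribute little.

Finally, the phenanthrene must reach the extract. Carried-over water adds only 0.01 µg per millilitre, against expected loadings of tens to hundreds of micrograms per gram. Blanks and recovery standards cover contamination and work-up losses. Spikes do not directly test release from the interior, but particles that equilibrate within four days in cool water should empty readily during exhaustive solvent extraction.

Crystallinity and additives vary between grades, so the ratio belongs to these two powders, which is how "under these conditions" would reasonably be read once the materials are described.

The experiment should therefore proceed as planned. If both curves are flat as hoped and the triplicates support a fourfold ratio, the sentence is justified as written.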